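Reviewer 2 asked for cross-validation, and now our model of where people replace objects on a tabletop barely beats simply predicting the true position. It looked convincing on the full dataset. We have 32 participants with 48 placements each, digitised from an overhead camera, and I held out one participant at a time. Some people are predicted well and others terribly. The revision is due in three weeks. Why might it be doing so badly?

My best bet is that people differ in their biases, so parameters from the other 31 suit typical participants and mispredict the rest. If the original fit had individual parameters, you are also now testing a harder claim: predicting a new person.

First, plot each participant's error vectors against the predictions, and score their improvement over the true position baseline, since raw error mostly shows who is noisy. Then consider these, in order:

- People differ in bias strength or strategy. Their errors will look orderly but differ in size or direction. Fit a hierarchical model and cross-validate within participants, say six folds of eight placements. If that works well, individual differences are the likely explanation.
- Coordinates differ between sessions. A shared shift, rotation or scaling across someone's placements, especially if it follows testing date, suggests camera movement or seating position. Recalibrate from the table corners, and express positions relative to the seat.
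- A few gross errors dominate. Swapped or mislabelled objects land near another object's position. Check those frames, correct labelling errors, and use a swap component or heavy-tailed errors for the rest.
- The model overfits. Training performance will be well above held-out performance even within participants, with unstable parameters across folds. Fix or remove the weakest parameters.

There may also be little to gain. If bias is 2 cm and scatter is 5 cm, a perfect model only cuts RMS error from 5.4 to 5 cm. Simulate from your fitted model and run the same cross-validation to see what success would look like. Compare held-out log likelihood too, giving the baseline its own fitted noise.

I'd spend this week on those checks and the next on refitting. Report both cross-validation schemes, with each participant's gain and an interval bootstrapped over participants, and label any model changes as new. If only the within-participant test succeeds, claim that the model captures individual biases. If neither does, report the measured biases and present the model as descriptive.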